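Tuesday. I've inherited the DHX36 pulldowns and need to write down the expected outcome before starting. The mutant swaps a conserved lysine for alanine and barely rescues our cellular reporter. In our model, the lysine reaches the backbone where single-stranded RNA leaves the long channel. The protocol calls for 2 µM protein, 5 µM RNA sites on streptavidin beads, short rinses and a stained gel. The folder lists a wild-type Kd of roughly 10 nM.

Band strength hardly tracks affinity while free RNA sites far exceed Kd. I'll have at least 3 µM free, so a tenfold weaker mutant would still load to about 3/(3 + 0.1), or 97%. I'm also removing just one edge contact, and the many others will probably carry it through short rinses. I'll therefore write "near wild type, possibly a little lighter," despite the conservation and the reporter defect. This hasn't held in every lab, so I'll measure on and off rates by biolayer interferometry before saying anything about affinity.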